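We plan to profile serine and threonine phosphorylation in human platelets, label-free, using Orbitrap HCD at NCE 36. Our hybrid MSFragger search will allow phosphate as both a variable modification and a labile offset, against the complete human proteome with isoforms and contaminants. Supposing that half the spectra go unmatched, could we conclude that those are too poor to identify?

Missing sequences are the usual suspect, but your database makes them an unlikely main explanation. Consider instead that the search entertains forms which the measurement largely destroys. Such candidates bring little evidence, and probably push up the acceptance threshold by adding chance matches.

Here they are the intact-phosphate forms, since most phosphates dissociate at NCE 36. Some identifiable spectra will be rejected, and you would wrongly blame their quality.

At this energy, fully labile searching yields roughly 15% more label-free matches than hybrid, an advantage that disappears near NCE 25. Before writing anything off, remove variable phosphate and use only labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, which also cover multiply phosphorylated peptides. Enable delta mass localization with a −18.01056 fragment remainder, keep neutral loss removal on, and filter to 1% FDR. Then inspect some newly matched spectra for convincing backbone and remainder ions.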